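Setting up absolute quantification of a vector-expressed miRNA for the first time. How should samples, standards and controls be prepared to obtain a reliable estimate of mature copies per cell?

I'd use stem-loop RT-qPCR on a known number of cells, read against a synthetic RNA standard curve and corrected for extraction recovery.

1. Harvest at least three independent cultures at a fixed time, typically 48 hours after transfection. Wash, count and lyse about 100,000 to 500,000 cells each. Record the percentage expressing the vector, ideally by flow cytometry.

2. Add a known amount of cel-miR-39 after the lysis reagent, then extract with a method that retains small RNAs. Treat with DNase, since plasmid encoding the precursor carries through extraction and can be counted as mature miRNA. Record the elution volume and yield.

3. Order an HPLC-purified, 5' phosphorylated RNA oligo matching the mature miRNA, since DNA standards don't capture RT efficiency. Check its concentration by A260 and freeze single-use aliquots.

4. Make fresh tenfold dilutions from 10^8 to 10^2 copies per RT in low-binding tubes, using about 10 ng/µL yeast tRNA as carrier. Make a curve for the spike-in too.

5. Reverse transcribe each standard alongside the samples, using 1 to 10 ng of sample RNA, and run triplicate qPCRs. Aim for 90 to 110% efficiency, with every sample inside the curve.

6. Include no-template, no-RT, untransfected and empty-vector controls. These can all miss plasmid signal, which mostly depends on reverse transcription. Its size varies by assay, so compare DNase-treated and mock-treated RNA once, and run plasmid alone through both treatments and the RT to confirm digestion. Test for inhibition by adding a known amount of standard to control RNA and checking that a tenfold sample dilution shifts Cq by about 3.3.

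7. Divide copies per RT by the cell equivalents in that RT, then by fractional recovery. For example, 500,000 copies from 500 cell equivalents at 50% recovery gives 2,000 copies per cell. Subtract the empty-vector value, and divide by the positive fraction for an average per expressing cell.

Vector-derived miRNAs often have shifted ends that stem-loop assays can undercount, so check the main isoform once by small RNA sequencing. A northern blot with the same standards is a good cross-check at high expression because it separates precursor from mature RNA. Digital PCR helps at low abundance, but still needs the RNA standard to correct for RT yield.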